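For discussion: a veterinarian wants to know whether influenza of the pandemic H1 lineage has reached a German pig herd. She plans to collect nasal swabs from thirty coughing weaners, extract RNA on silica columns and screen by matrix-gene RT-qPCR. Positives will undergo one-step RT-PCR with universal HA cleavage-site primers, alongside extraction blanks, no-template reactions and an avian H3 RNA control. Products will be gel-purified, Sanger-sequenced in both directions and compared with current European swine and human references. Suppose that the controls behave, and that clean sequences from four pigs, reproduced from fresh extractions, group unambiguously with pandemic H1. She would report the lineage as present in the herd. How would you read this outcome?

The first consideration is whether the sequences could have come from somewhere other than the pigs. The positive control is avian H3, so its carryover could not generate pandemic H1 reads. Clean blanks and agreement between fresh extractions weigh against stray amplicons. Re-extraction would not exclude contamination of the original swabs by an infected handler, but that is a strained explanation for clean sequences from four coughing animals. Vaccination is also an unlikely source, since injected, inactivated vaccines should not put viral RNA into nasal swabs.

A cleavage-site amplicon is short, which raises the question of whether it can distinguish pandemic H1 from the avian-like and human-like H1 lineages circulating in European pigs. These lineages differ substantially in nucleotide sequence, however, and the comparison includes current swine and human references. Inadequate resolution should appear as uncertain placement, whereas the grouping here is unambiguous. Universal primers might favour one virus in a mixture, and Sanger sequencing can miss minority strains, but either would conceal an additional lineage without undermining the one detected.

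Reassortment is common in swine influenza, so the HA fragment does not establish the neuraminidase subtype or the origin of the internal genes. Nor does it show whether the virus arrived from people or other pigs. These limits do not affect the question asked, which concerns the presence of an H1 lineage. Likewise, selecting coughing weaners would bias a prevalence estimate but is well suited to detection.

None of these risks materially weakens the conclusion. The results support, with high confidence, the presence of influenza carrying pandemic-lineage H1 in the herd, and the veterinarian should report it as planned.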